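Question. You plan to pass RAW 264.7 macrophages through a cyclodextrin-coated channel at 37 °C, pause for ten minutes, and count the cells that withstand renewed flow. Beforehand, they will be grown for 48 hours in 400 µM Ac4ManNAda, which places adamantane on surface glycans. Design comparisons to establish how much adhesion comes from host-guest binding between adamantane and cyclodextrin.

Model answer. The cells are modified while alive, and the readout is a behaviour that they control. In such experiments, the modification can change the behaviour without visible harm. Fly pupal fat cells carrying the actin reporter GMA-GFP, for example, look normal but migrate at an altered speed, for unknown reasons.

Here the modification is the tag and the behaviour is adhesion. If tagged cells grip any surface better, subtracting untagged from tagged counts will exaggerate host-guest binding.

This labelling does activate RAW 264.7 cells in the absence of cyclodextrin. Dish adhesion and CD11b increase, while CD86 and F-actin approach the levels induced by lipopolysaccharide (LPS). Nitric oxide is not induced, so a Griess assay would miss the change. Partial mimicry by soluble adamantanes, but not ManNAc, suggests that the cage is responsible.

I would first measure these markers after vehicle, full reagent, tag alone (amantadine, up to 800 µM) and sugar alone (ManNAc, 2 mM because uptake is poor), against 100 ng/mL LPS for 24 hours. I would then divide one labelled batch among uncoated, coated and amantadine-blocked coated channels. Coated minus uncoated retention estimates recognition, and blocking should shrink it. Labelled minus unlabelled retention in uncoated channels estimates activation.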